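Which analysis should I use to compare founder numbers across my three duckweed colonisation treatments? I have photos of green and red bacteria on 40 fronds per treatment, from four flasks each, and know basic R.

I'd use a binomial mixed model on the presence or absence of each colour, with flask as a random effect. Your replication is four flasks per treatment, since fronds sharing a flask aren't independent. With a complementary log-log link, this model estimates founder numbers directly, assuming cells establish independently and each founder leaves a visible patch.

Score the photos blind, using fixed thresholds set from uninoculated and single-colour fronds if you have them, as chlorophyll can pass for red. Make two rows per frond, one per colour, with present coded 0 or 1. Keep the empty fronds, and give every flask and frond a unique ID.

With lme4 loaded, run `m <- glmer(present ~ treatment + colour + (1|flask), family = binomial("cloglog"), data = d)`. Then use `pairs(emmeans(m, ~ treatment))` from emmeans. Exponentiating those differences gives fold changes in founders. For absolute numbers, exponentiate each colour's link-scale estimate and add the two. If frond sizes differ, adding `offset(log(area))` compares founders per unit area.

With only twelve flasks, those p-values can be optimistic, so cross-check with a simpler analysis. For each flask, calculate -ln(fraction lacking green) plus -ln(fraction lacking red), then run `TukeyHSD(aov(log(founders) ~ treatment, data = flasks))`. If a colour is on all ten fronds, count it as missing from half a frond and flag that estimate as saturated. Plot the twelve values, and report fold changes with confidence intervals.

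Before fitting anything, tabulate green, red, mixed and empty fronds. If nearly all are mixed, presence tells you little, so measure the green share of bacterial area instead. Effective founder number is then roughly p(1 - p) divided by the variance in that share within a flask, where p is the mean share. Uneven growth pulls this estimate down. If microcolonies are clearly separate, you can count them and use a negative binomial mixed model, although spread across the frond can inflate those counts.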